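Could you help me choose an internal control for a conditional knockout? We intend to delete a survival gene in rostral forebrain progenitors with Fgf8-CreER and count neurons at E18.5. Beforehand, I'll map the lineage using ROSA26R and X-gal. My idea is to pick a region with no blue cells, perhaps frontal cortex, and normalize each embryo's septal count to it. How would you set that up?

Vet the denominator first. An unstained region can still contain lineage neurons, and losing them would shrink your apparent effect.

Begin with Cre efficiency and pulse timing, since suitable drivers make ROSA26R label most adult forebrain neurons. Labs get different results, though, and limited evidence suggests it misses some. So check your candidate in a separate cross to the Tau reporter, which shows neurons but not progenitors. Match the knockout's tamoxifen schedule, age and section levels across several litters.

If cortical neurons repeatedly appear, choose another reference. If both reporters leave cortex blank, use it.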